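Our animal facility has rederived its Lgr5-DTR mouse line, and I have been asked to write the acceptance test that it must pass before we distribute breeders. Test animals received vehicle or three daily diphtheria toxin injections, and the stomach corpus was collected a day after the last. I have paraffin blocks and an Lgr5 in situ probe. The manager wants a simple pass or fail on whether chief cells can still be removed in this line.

A probe reports which cells are expressing a gene now, and injury can change which cells those are. Lgr5 is a Wnt target. Losing chief cells raises stromal Rspo3, which probably induces Lgr5 in the remaining gland and isthmus. On this schedule, signal can persist with hardly any chief cells left, and even qPCR may show no drop. I could end up rejecting a perfectly good line.

I will therefore base acceptance on immunofluorescence for gastric intrinsic factor (GIF), with GSII lectin and Ki67 costains. I need GIF+ counts from vertically cut glands in matched regions, listing GIF+GSII+ cells separately because they may be transitional. Each animal's depletion is 1 − (GIF+ cells per gland ÷ vehicle mean).

A pass means near-complete basal loss, intact controls, and histology showing that the cells are gone. There is no validated cutoff, so I will pilot 80–90%.

The evidence for this Lgr5 behavior is thin and labs differ. Before the probe enters any facility test, I should compare it with GIF counts over time.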